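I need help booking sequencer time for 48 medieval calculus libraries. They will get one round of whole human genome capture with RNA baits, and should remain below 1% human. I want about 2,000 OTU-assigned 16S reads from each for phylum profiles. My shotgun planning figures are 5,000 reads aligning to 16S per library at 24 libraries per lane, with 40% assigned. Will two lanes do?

Human reads crowding out the bacteria would be most people's fear, but at under 1% they take almost no space.

Your lane count does, however, assume that a conversion rate survives a change in preparation. The number of candidates entering a filter and the fraction leaving it are separate quantities, and keeping the first steady doesn't secure the second. You may well get your 5,000 candidate 16S reads and still fall short after OTU picking, with no lanes left to make up the difference.

For reasons still unknown, this kind of capture can roughly halve assignment in calculus without lowering the 16S proportion. Start from 5,000 × 0.4 × 0.5, which is only 1,000 assigned reads per library. Provisionally book four lanes, with twelve libraries in each.

The factor rests on limited evidence, so first run a few libraries in captured and uncaptured form through the same pipeline and substitute your own ratio. Look at duplication too, because capture can raise it about fifty-fold, and more lanes won't help an exhausted library. Then choose your rarefaction depth from the assigned counts. Near your target of 2,000, phylum proportions should resemble the shotgun ones.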